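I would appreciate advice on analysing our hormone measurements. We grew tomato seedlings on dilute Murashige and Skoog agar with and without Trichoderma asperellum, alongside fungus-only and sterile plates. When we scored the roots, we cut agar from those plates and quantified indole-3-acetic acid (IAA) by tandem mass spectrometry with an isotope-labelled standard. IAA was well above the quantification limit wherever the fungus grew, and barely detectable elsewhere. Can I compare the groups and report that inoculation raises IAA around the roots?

Yes, go ahead with the ordinary comparison. I would hesitate if your evidence came from rich broth or the strain's reputation, because Trichoderma that makes IAA in broth may make none detectable in dilute plant medium, even when given tryptophan. Your samples came from the very agar on which the roots grew, so a separate comparison of media is unnecessary. Your detection method also avoids the ambiguity of matching spots on silica.

Calculate each concentration from the ratio of IAA to labelled standard, using your calibration curve and the mass of agar extracted. Treat the plate as the replicate, averaging any plugs taken from the same one. Plot all four groups, mark values below the quantification limit as such, and compare inoculated with uninoculated seedling plates. If the controls fall below that limit, use it to give a minimum increase.

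The fungus-only plates show that the strain can produce IAA on this agar unaided. Report the rise as you propose. Whether it causes any change in the roots is a separate question.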